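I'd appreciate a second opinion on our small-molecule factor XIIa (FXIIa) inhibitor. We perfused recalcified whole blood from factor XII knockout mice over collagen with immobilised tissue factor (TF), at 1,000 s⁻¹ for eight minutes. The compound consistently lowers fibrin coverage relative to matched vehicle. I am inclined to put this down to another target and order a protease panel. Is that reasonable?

Your blood comes from factor XII knockouts, so it contains no FXIIa for the compound to inhibit. A real reduction in fibrin must have another cause, and the panel is the right next step.

I would hesitate if this were normal blood. During short arterial perfusions, fibrin on immobilised TF can still rely partly on FXIIa, so even a selective inhibitor may reduce it. That finding is inconsistent across laboratories, and you should check it with corn trypsin inhibitor if you move to normal blood. It cannot explain an effect when the target is missing.

Proceed with the ordinary off-target workup:

1. Confirm the genotype records, and check that the compound does not quench your fibrin label.
2. Run a concentration series, calculating vehicle minus treated coverage for each blood sample.
3. Screen thrombin, factor Xa, TF–factor VIIa, factor IXa and factor XIa, using mouse enzymes where available.
4. Examine platelet coverage, because reduced platelet deposition can also lower fibrin.

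If the reduction holds up, report it as factor XII-independent activity at those concentrations.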